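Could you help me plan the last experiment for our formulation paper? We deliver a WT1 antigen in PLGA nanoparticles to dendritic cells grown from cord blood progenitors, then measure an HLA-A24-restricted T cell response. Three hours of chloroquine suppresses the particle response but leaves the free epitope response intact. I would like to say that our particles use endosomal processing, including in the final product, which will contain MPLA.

Measure surface HLA-A24 first. Chloroquine can reduce HLA-A2 on monocyte-derived cells despite normal free epitope responses, although the evidence is thin and may not extend to yours. Reproduce your exposure, subtract staining background, and divide treated by vehicle fluorescence for each donor. A drop means the suppression could reflect fewer HLA molecules, impaired processing or both.

Next, deliver particles with and without simultaneous MPLA, since TLR4 agonists can shift presentation toward proteasome dependence. In each arm, test epoxomicin, MG132 and a cathepsin S inhibitor. Assign each arm its own route, using only drugs that leave HLA-A24 and viability intact.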